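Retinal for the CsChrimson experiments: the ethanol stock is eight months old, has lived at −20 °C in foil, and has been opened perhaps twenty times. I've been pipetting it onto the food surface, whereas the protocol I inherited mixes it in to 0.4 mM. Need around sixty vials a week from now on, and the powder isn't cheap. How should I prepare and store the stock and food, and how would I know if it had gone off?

I'd make fresh stock, freeze it in single-use aliquots and mix it into the food. Your old tube may still work, but twenty openings let in oxygen and water and let ethanol escape, so its strength is uncertain. Surface dosing also works, though less evenly, so avoid switching methods within an experiment.

Under dim light, dissolve all-trans-retinal at 100 mM, which is 100 mg in 3.5 ml of absolute ethanol. Divide it into weekly portions in screw-cap tubes with little headspace, and wrap them in foil. Use them within about three months at −20 °C, or six at −80 °C. Keep the powder frozen, dry and dark, and let containers reach room temperature before opening.

Melt your usual food, cool it to about 50 °C and stir in 4 µl of stock per ml for 0.4 mM. The big saving is in volume, since adults need only about 2 ml per vial, which you can pour over plain food or agar to limit drying. Sixty vials then take 120 ml of food and 480 µl of stock, or about 14 mg of powder a week. Make ethanol-only control vials alongside, store both in the dark at 4 °C and use them within a week or two. Feed adults for three days in darkness, changing vials after two. Larval experiments need retinal throughout their food.

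The best check for spoilage is behavioural. Feed siblings from a reliable cross old stock, new stock or ethanol alone, and test about twenty of each at a light level that only just gives a dependable response, because bright light can hide a loss of potency. If old matches new, use it up on pilots. Discard stock that has faded, browned or stays cloudy when warm, although a normal yellow colour proves little. You can also record each fresh batch's absorbance near 380 nm, diluted 1:5,000 in ethanol, and replace it if that peak later falls or shifts.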